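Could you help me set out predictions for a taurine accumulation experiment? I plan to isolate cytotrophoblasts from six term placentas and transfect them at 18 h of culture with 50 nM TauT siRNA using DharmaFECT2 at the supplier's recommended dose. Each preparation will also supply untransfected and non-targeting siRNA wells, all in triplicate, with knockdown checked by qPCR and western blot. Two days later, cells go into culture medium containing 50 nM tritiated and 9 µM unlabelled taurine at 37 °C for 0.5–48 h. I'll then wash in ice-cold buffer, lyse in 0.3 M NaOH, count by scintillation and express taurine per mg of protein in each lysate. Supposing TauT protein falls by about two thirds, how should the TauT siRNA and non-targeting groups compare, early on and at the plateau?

The detail to notice is that 48 h takes you from initial uptake towards a steady state. If TauT simply brought taurine to equilibrium with the sodium and chloride gradients, fewer transporters would reach the same plateau more slowly. That would require nearly all taurine to leave through TauT itself. However, taurine also escapes by separate routes, including volume-regulated anion channels, which the siRNA doesn't target. The plateau is therefore a balance between pumping and leakage, and less pumping should lower it.

Early on, at roughly 0.5–2 h, uptake should be nearly linear and proportional to surface TauT. If that follows total protein, knockdown cells should contain about a third as much labelled taurine per mg as non-targeting cells. Both groups see the same 9 µM taurine, so partial saturation doesn't alter the ratio.

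At the plateau, the knockdown curve should remain clearly lower. With an unchanged leak, the simplest prediction is again about a third. Some exchange through TauT, or greater depletion of the medium by control cells, could narrow the gap, so roughly a third to a half is a reasonable estimate. The time needed to level off depends mainly on efflux and should be broadly similar in both groups.

Untransfected wells should track the non-targeting ones. Average the triplicates and compare the curves as six matched sets.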